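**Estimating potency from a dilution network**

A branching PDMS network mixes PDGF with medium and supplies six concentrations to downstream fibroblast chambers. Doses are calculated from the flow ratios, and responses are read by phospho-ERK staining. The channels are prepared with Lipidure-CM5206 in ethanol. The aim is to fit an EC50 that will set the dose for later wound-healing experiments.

The fit requires true delivered doses. Ethanol-applied polymer can leave PDMS essentially unprotected, so adsorption can inflate the apparent EC50. Instead, coat the network with 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform in a fume hood, sparing the cell chambers. The resulting layer withstands ethanol cleaning and heat sterilisation, probably because swollen PDMS captures the chains. Dry to constant mass, sterilise and rinse. Since the supporting evidence concerns only albumin, assay PDGF at each outlet and fit the responses against those measured concentrations.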